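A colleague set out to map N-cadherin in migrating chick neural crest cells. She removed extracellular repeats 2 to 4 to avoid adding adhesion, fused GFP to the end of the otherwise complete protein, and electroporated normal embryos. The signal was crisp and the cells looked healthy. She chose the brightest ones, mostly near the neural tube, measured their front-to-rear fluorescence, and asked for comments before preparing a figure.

Rebuild the reporter with GFP replacing the cytoplasmic tail, and repeat the measurements. An overexpressed cadherin that cannot adhere but still binds catenins has the layout of a dominant negative. The bright cells may be near the neural tube because they cannot migrate, and a healthy shape does not rule that out.

Leave the extracellular deletion as it is, preserving the signal peptide, prodomain, EC1 and EC5. End the cadherin after the transmembrane segment and its neighboring charged residues, and attach GFP there. Such a protein can still accompany intact cadherin through lateral association.

This design has only modest support, from zebrafish neurons, so establish that it works in chick. Score emigration, chain formation, speed and direction in strong expressers against unlabeled crest cells, with a known dominant negative as the disruption control. Including the original construct will show whether it really was harmful. Require colocalization and co-immunoprecipitation with separately tagged intact N-cadherin, and identify surface signal with a membrane stain. Only then return to the intensity profiles, treating paused and extending cells separately.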